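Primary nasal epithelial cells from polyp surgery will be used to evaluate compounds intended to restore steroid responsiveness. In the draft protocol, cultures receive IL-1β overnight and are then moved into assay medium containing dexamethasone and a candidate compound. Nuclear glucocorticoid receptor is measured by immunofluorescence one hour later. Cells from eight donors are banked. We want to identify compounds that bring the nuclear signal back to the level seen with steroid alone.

A hasty ranking could credit inactive compounds with complete rescue. The assay medium lacks IL-1β, and removing the cytokine may by itself return nuclear receptor to about the steroid-only level. We will therefore keep IL-1β in the medium during compound testing.

First, each donor's cells will receive steroid with cytokine in neither phase, overnight only, during the challenge only, or throughout. Medium changes will be identical, with vehicle and cytokine-only controls alongside. Nuclear intensities will be scaled so that the donor's steroid-only value is 100.

Our planning values are about 70 for exposure throughout and 100 for either phase alone. They derive from one lung line, and polyp cells may retain inhibition longer, which the overnight-only arm will check.

Ranking will proceed only if continuous exposure produces a reproducible deficit. Percent rescue will be 100 × (continuous with compound − continuous without compound) / (100 − continuous without compound), summarized with donors as replicates. IL-1 receptor antagonist at 1 µg/mL, present with the cytokine, will serve as the reversal control. Cytoplasmic and total receptor will also be reported.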